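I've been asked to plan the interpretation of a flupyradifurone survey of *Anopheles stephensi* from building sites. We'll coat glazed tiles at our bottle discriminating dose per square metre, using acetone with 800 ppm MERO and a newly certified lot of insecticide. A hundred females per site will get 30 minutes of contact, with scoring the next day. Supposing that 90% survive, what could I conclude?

Degraded stock would be most people's first thought, but the lot is newly certified.

I'm less comfortable that the benchmark comes from one surface and the measurement from another. Whenever delivery changes, a weak response has two possible sources, the animal and the assay, and survival alone can't separate them.

Our benchmark comes from bottles. It would carry over roughly for a pyrethroid in plain acetone, but compounds needing MERO can be 10–200 times weaker on tiles, with flupyradifurone apparently near the top of that range. The evidence is limited and the cause unresolved. Still, 90% survival is quite compatible with full susceptibility, so I couldn't call any site resistant.

To make survival informative, I need a dose established on tiles. I'll fix the adjuvant first, since it strongly affects clothianidin there and may do the same for this compound. I'll start at 2000 ppm and check tolerance with MERO alone. Next I'll test a susceptible colony at fivefold intervals across several orders of magnitude, extending well above 500 mg/m² because this compound's tile LC50 may itself be in the hundreds, then refine the transition, and check for nearly complete kill across independent coatings. Twice the LC99.9 will be my provisional dose, with the colony and standard bottles run beside every field sample.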